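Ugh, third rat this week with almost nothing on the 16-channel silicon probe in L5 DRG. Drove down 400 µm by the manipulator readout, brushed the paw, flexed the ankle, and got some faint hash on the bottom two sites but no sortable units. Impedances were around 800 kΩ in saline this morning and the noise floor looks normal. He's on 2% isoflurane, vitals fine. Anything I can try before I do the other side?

My bet is that the probe is dimpling the capsule and barely getting in. Normal impedance and noise, with hash only at the tip, fit that, and manipulator travel isn't tissue depth.

Back off under high magnification. If the surface rises with the probe, you were mostly indenting it. If the shank straightens, it was buckling, which takes much less force when the tip skates or the ganglion rolls. Either way, nick the capsule with a 30-gauge needle, avoiding vessels, and reinsert squarely through the opening with the spine clamped. Advance in 10 to 20 µm steps, since many somata lie superficially, then wait ten minutes.

If you're clearly inside, check surface blood flow and keep the ganglion under warm saline. Stimulate the sciatic nerve: time-locked spikes mean you should search other receptive fields and recheck the level. If it's silent, switch sides and open that capsule first. Isoflurane is an unlikely culprit.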